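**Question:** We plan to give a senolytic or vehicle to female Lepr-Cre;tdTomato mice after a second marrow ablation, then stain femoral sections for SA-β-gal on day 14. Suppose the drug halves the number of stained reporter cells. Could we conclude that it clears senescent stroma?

**Best answer:** You would be identifying cells by a mark acquired long before harvest. Durable marks remain when the thing they marked has gone, and so exaggerate its presence. Radioactive metal used to track injected cells does this, settling in bone after they die and suggesting cells that aren't there.

Your reporter survives the conversion of stroma to fat, which repeated injury promotes. A drug that merely reduced fat formation could halve your count while leaving stromal senescence untouched.

In this model, most SA-β-gal signal in the lineage belongs to adipocytes. Add perilipin and LepR antibodies, and count total and stained cells separately for adipocytes and for perilipin-negative, LepR-positive stroma. Sorted-cell qPCR misses most adipocytes, so it won't do instead. Your claim needs, at minimum, a lower positive fraction within stroma.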